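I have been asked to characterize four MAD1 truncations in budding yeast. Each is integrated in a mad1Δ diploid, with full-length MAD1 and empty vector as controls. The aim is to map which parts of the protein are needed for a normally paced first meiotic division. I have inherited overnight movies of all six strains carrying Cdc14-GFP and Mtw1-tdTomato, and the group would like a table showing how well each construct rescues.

Most people would time each cell up to nucleolar Cdc14 release and rank the constructs by that number. However, mad1Δ cells, like mad2Δ cells, often release Cdc14 before their kinetochores have even split for metaphase I. My empty vector control would look too fast, distorting the scale on which I judge rescue. Losing Mad1 also slows the approach to metaphase while shortening metaphase itself, so a useless construct could have a fairly normal total.

I will therefore build Rec8-GFP Mtw1-tdTomato versions without Cdc14-GFP and let cohesin loss define anaphase. In pilot movies of every genotype, I will confirm that Rec8 loss accompanies poleward separation, calibrate an intensity threshold, and then freeze one rule.

Each cell gets three times. I will mark t0 when dispersed kinetochores recluster, t1 when that cluster divides, and t2 at the first frame of sudden, sustained bulk Rec8 loss. I must not wait for all the signal to vanish, since the pericentromeric pool lasts until meiosis II. My table will show t1 − t0 and t2 − t1 beside t2 − t0, and full rescue must restore both component intervals.

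If tagging fails in some strain, I can use the start of sustained spindle elongation, validated against Rec8 in a companion strain.

The inherited movies are still useful for plotting release time minus splitting time, cell by cell. Negative values show reversed order. Those cells stay in, because dropping them would flatter poor constructs. The offset between release and Rec8 loss is not established, so I will estimate it using splitting as the shared landmark.

Finally, I will add mad3Δ, which shortens metaphase with event order intact, though it has its own defect in chromosome association with the spindle. I should not blame checkpoint loss for effects it does not share, especially as the reversal remains unexplained.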